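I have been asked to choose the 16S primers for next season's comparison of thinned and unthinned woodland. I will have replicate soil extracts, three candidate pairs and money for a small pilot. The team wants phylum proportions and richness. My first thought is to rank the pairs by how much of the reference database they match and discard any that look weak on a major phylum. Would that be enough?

That ranking tells me how many references pass a cutoff, but I need to know how each phylum amplifies among its neighbors. I could even get the sign wrong. Bacteroidetes are supposedly a weak spot for 967f/1391r, yet in forest soil at 53°C they come out above their qPCR share.

I'll use prediction just to shortlist, making sure 341f/785r is included. I'll record bare mismatch counts next to the weighted scores, since the counts sometimes mirror reads better. Every pair then gets the same replicated extracts, and so does qPCR for total bacteria, abundant phyla and predicted absentees. Group copies over total copies gives me my comparison, and I must look on both sides of it.

If the shares agree within replicate spread, the pair stays. If an important phylum runs high or low, I'll measure a mock community both ways. A sequencing miss means changing the sequencing primers, while a qPCR miss means changing that assay and comparing again. Among the survivors, I'll take the best combination of agreement, richness at equal depth and few organelle reads.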